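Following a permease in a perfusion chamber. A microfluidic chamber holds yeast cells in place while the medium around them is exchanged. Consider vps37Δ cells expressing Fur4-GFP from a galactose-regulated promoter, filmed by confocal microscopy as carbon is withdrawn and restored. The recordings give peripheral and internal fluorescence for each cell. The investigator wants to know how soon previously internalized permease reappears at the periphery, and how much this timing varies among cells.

The most consequential choice is what goes into the refeeding reservoir. Adding cycloheximide seems a tidy way to exclude new GFP, but it also suppresses the return of Fur4. Sensitive optics cannot time an event that the medium has prevented.

Program about 90 minutes of galactose, followed by 20 minutes of glucose to silence the promoter. Record a reference image, then perfuse carbon-free medium for roughly an hour, until the outlines fade. Switch the measurement chamber to plain glucose medium. Supply a second chamber, through separate tubing, with glucose and 0.1 mg/ml cycloheximide. Film both for an hour, expressing each cell's background-corrected peripheral signal as a percentage of its reference value. Take return times from the first chamber only, and confirm recovery by uracil uptake in a matched flask.

If the second chamber shows no return, the drug becomes a useful tool. Applied to cells with Fur4 still at the surface, it lets internalization be followed with recycling suppressed. How it acts is unknown, and other transporters need their own two-chamber check.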